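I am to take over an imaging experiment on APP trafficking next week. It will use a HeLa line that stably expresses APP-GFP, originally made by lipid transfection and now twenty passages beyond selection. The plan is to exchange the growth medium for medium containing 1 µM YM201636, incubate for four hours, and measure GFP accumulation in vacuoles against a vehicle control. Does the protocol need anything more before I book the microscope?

The word "transfection" makes me pause. YM201636 can precipitate easily when it meets transfection reagents, something known from everyday bench work rather than controlled testing. A loss could go unnoticed, too, since four hours at only 100 nM puts some APP-GFP into vacuoles in HeLa cells. With freshly transfected dishes, I would use the procedure that works there: at least three washes with complete medium before dosing, then a look for precipitate.

These cells, though, are twenty passages beyond selection. Each passage means discarding the medium and carrying a fraction of the cells into fresh medium. That removes the original transfection mix far more thoroughly than three washes could. Whether leftover reagent really is the cause remains unproven, but my decision doesn't depend on it, because these cultures contain none. Expressing a transgene is no reason in itself to wash.

So the ordinary protocol will do.

1. I'll seed drug and vehicle dishes from the same flask at equal density the day before, leaving room to distinguish individual cells.
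2. On the day, I'll dilute YM201636 to 1 µM in warm complete medium. From a 1 mM DMSO stock, that means 10 µL in a final 10 mL.
3. I'll prepare control medium with the matching 0.1% DMSO.
4. I'll aspirate the growth medium and replace it directly with drug or control medium, staggering the dishes to allow for imaging time.
5. After four hours in the incubator, I'll image each dish with identical settings, choosing fields without regard to how vacuolated they look.
6. I'll measure vacuole-associated GFP as a fraction of each cell's total, and compare drug with vehicle across independent repeats.

I'll book the microscope and run the experiment as written, with one medium exchange.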